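After a week in low oxygen, natural killer cells in mixed blood cultures make more interferon than controls, which invites the conclusion that oxygen shortage stimulates them. On day three, however, they make less. The ranking probably flips because the control cells keep dividing and lose output.

Surgeons meet something similar when they clip a pregnant rat's aorta. Flow measurements taken days later suggest a moderate restriction, although the customary clip almost stops flow when first applied. The circulation probably compensates. In both fields, the gap between treated and untreated depends on when somebody looks.

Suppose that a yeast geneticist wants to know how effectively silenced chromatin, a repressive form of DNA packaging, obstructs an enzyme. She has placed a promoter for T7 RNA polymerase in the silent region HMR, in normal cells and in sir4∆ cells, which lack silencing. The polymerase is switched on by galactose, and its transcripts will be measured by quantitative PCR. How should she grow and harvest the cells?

She too will apply a challenge to a living system and choose when to read the outcome, and a long wait allows the groups to drift together. Galactose is her clip or her oxygen shortage. Growing the cells in it throughout would be convenient, but would make a formidable barrier look slight.

The likeness is one of timing only. In yeast, the silenced promoter gradually leaks, perhaps because the enzyme seizes fleeting openings. Repression is around 200-fold two hours after induction, against around 2.5-fold in cultures raised on galactose.

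She should therefore raise both strains on 2% raffinose, a sugar that leaves the switch off without delaying induction as glucose would. Once they are growing steadily, she should save a sample, add 2% galactose, and collect more after half an hour and one, two, four and eight hours. Two hours is the likely comparison point, provided that the mutant's signal is strong and the normal strain's is still near baseline.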